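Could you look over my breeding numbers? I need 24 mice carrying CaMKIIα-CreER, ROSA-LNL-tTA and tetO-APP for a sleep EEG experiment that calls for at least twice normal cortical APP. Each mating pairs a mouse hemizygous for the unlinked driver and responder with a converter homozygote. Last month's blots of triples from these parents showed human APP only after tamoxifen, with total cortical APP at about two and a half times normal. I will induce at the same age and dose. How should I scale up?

Most people would calculate the Mendelian yield and expand the existing matings, and that is the right move here. Extra caution is needed when a converter enters an untested combination on the strength of its promoter or reporter performance. For example, ztTA can produce no detectable APP with neuronal CreER drivers. Your blots, however, come from the complete cross, in your own colony, under the induction conditions you will use. You already know that it reaches your target, so another converter pilot is unnecessary.

Every pup will inherit the converter, half will inherit the driver, and half will inherit the responder. One quarter should therefore be triples, and 24 triples will take about 96 pups on average. Plan for roughly 120 to allow for chance and losses, or twice that if you need a single sex.

Genotype all three alleles, randomize treatment within litters, and include vehicle-treated triples and tamoxifen-treated littermates lacking the responder. After recording, run your routine cortical blot and report APP/GAPDH relative to the nontransgenic mean.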